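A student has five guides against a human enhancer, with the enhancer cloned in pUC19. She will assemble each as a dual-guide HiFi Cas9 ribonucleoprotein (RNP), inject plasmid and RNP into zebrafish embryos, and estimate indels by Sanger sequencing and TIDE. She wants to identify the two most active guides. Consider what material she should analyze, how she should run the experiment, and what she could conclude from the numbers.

**1. Should she extract DNA from intact embryos?**

No. She should isolate nuclei through a sucrose cushion first. Whole zebrafish lysate reveals too little editing of an injected plasmid, so an active guide can look weak. Support for this is experience at the bench rather than a recorded comparison. Indels arise mainly by nuclear repair, and the likely explanation is that unedited cytoplasmic plasmid is amplified along with the edited copies and dilutes them.

**2. What is the complete procedure?**

She injects 10 pg of plasmid into the cytoplasm at the one-cell stage, then 3 fmol of RNP into the yolk, twice the dose for ranking genomic guides. After 24 hours at 28°C, she dechorionates 20 embryos per guide. She washes them three times in 1 ml of ice-cold buffer containing 125 mM NaCl, 5 mM MgCl2, 100 mM glycine and 20 mM HEPES pH 7.6.

She homogenizes them on ice in 20 μl of buffer and spins at 10,000×g for 8 minutes at 4°C. Next comes the essential step. She resuspends the pellet in 200 μl of ice-cold buffer, underlays it with 200 μl of ice-cold 1 M sucrose in PBS, and spins at 5,000×g for 8 minutes at 4°C. She repeats this step once.

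She lyses the pellet at 0.05 embryo/μl in 10 mM Tris-HCl pH 8, 0.1 mM EDTA, 0.2% Triton X-100 and 200 μg/ml proteinase K, for 2–3 hours at 55°C and then 10 minutes at 95°C. Finally, she amplifies about 600 bp across the target with backbone primers, sequences it, and runs TIDE against an unedited trace.

**3. If two guides clearly lead, but their indel frequencies are modest, what should she do?**

Under these conditions, plasmid editing follows genomic editing at a lower level. The numbers rank guides roughly and do not forecast exact genomic frequencies, so modest values are no reason to reject the leaders. She should take those two forward.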